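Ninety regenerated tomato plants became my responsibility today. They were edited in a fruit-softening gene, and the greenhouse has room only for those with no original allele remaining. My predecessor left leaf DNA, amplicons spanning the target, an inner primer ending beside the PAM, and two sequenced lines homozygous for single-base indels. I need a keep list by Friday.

A band could mislead me, since standard 1.5 mM MgCl₂ can let Taq prime on single-base indels. I'll challenge both sequenced lines and wild type with an annealing gradient and a magnesium series. In plants, 62–65 °C for 16–30 cycles may do, but reports conflict, so my controls must decide. Holding dNTPs and template steady, I'll step finely through 0.75–1.0 mM and settle just above where wild type fails. Mutants can then stay blank even after 40–45 cycles. I'll confirm that a 1% wild-type spike shows, then screen and sequence the negatives.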